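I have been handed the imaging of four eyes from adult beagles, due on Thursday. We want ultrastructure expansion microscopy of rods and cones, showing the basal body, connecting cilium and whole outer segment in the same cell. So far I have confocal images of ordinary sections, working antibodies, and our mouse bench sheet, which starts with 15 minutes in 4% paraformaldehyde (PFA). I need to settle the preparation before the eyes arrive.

I must lengthen the fixation: 3 hours in 4% PFA, then 24 hours in 2%, on eyecups cleared of cornea, lens and vitreous. Our mouse timing would leave dog outer segments torn and unevenly swollen, probably from poorly stabilized membranes, while tubulin staining looked reassuring. The extra day should still allow fourfold expansion without shifting centrin or CEP290.

Only then will I cut 5 mm punches and peel off the pigment epithelium. Anchoring runs overnight at 37°C in 2% acrylamide with 1.4% formaldehyde. Next come 90 minutes in initiator-free monomer, then gelation with initiators for 45 minutes on ice and an hour at 37°C. Before expanding and staining, I will keep the full 90 minutes in SDS buffer at 95°C, because this fixation was validated with it.

I need separate checks. For shape, I will compare rhodopsin and cone arrestin with an unexpanded section. For expansion, final gel diameter over initial diameter should approach 4.2. The shortest adequate fixation is unknown, so I will not trim it.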